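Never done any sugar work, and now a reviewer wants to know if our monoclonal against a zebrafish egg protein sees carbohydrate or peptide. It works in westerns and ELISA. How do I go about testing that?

Two experiments usually settle this: periodate treatment, which damages most sugars while leaving the peptide backbone intact, and PNGase F digestion, which removes N-linked glycans. Both use your existing western.

Start with periodate. Blot duplicate lanes and, before blocking, rinse the strips in 50 mM sodium acetate, pH 4.5. Incubate one in that buffer with fresh 10 to 20 mM sodium metaperiodate for an hour at room temperature in the dark, and the other in buffer alone. Rinse, then give both 30 minutes in fresh 50 mM sodium borohydride in PBS to remove sticky aldehydes. It releases hydrogen, so use an open tray in the hood. Wash, block and probe as usual. This also works on coated ELISA wells if you want numbers.

For PNGase F, buy a kit and follow its denaturing protocol with about 20 µg of extract, alongside a tube without enzyme. Don't omit the NP-40, because SDS otherwise inhibits the enzyme. If your band disappears while the protein remains detectable by a stain or another antibody, the epitope depends on an N-glycan. If it shifts down, stays strong and also survives periodate, it's probably peptide.

Loss with periodate alone suggests an O-linked glycan, which is plausible because fish egg proteins can carry many. Follow up by incubating a PVDF strip in about 50 mM NaOH overnight at 40 °C to release them. This is more general than O-glycosidase, which removes only a few simple structures, but alkali can damage peptide epitopes too.

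Include a known anti-peptide antibody to check that protein survives on the strips, and a lectin such as ConA to confirm that periodate worked. RNase B gives an obvious gel shift as a PNGase control. Sugars without adjacent free hydroxyls, such as 3-substituted galactose, resist periodate, so an O-glycan epitope can survive both treatments. Periodate can also oxidize methionine, so describe the results as supporting your conclusion. If they're ambiguous, express the protein in E. coli, where it won't be glycosylated. Binding to that is strong evidence for a peptide epitope.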